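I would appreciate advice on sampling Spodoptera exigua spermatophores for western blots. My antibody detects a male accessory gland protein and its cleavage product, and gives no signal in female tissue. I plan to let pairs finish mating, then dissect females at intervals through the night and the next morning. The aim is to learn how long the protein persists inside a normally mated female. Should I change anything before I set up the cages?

Keep your design. Dissection becomes a problem when you need to know which sex supplied a protein or the enzyme that cuts it. In that case, you would part the moths after five minutes and collect the spermatophore that the male completes alone, in which cleavage points to his own proteases.

Your question is about persistence inside the female, so her influence belongs in the measurement. Record when each mating ends, sample closely during the first hour, and snap-freeze each bursa with its contents. Extract with protease inhibitors and blot alongside virgin male glands.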